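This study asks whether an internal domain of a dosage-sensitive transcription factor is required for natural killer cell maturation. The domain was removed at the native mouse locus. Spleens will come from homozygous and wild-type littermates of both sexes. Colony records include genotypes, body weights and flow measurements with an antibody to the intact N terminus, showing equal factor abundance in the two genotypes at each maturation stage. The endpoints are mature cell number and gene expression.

The primary contrast will be homozygotes versus wild type. Placing a deletion over a null allele is warranted when the deletion raises protein abundance, since extra protein can hide part of the defect. Abundance is already matched at each stage in this line, so no additional cross is planned.

Log cell counts will be modelled on genotype, sex and litter, with the mouse as the experimental unit. RNA-seq from stage-matched cells will use the same terms and a 5% false discovery rate. Differences will be interpreted as effects of domain loss at normal dosage.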